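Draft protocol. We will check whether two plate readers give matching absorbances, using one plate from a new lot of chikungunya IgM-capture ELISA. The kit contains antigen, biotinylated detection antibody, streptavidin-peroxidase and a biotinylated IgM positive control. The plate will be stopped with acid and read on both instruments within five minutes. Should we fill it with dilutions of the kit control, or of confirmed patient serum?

Comments. Colour drift between readings is little threat, since the reaction is stopped and the interval short.

The kit control does skip part of the assay, and so cannot reveal faults there. Biotinylated IgM develops colour even when failed antigen or detection antibody makes infected patients read negative, which is why diagnostic negatives need a specific IgM serum reading positive alongside them.

That harm requires someone to interpret a pale well as an antibody result. Here both instruments measure the same yellow liquid, and how it became yellow cannot affect their agreement. Even with dead antigen, the comparison would hold, so use the kit control.

1. Prepare duplicate twofold dilutions covering the working absorbance range, plus blanks.
2. Develop and stop the plate as usual.
3. Read it at the same wavelength on both instruments, and compare well by well.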